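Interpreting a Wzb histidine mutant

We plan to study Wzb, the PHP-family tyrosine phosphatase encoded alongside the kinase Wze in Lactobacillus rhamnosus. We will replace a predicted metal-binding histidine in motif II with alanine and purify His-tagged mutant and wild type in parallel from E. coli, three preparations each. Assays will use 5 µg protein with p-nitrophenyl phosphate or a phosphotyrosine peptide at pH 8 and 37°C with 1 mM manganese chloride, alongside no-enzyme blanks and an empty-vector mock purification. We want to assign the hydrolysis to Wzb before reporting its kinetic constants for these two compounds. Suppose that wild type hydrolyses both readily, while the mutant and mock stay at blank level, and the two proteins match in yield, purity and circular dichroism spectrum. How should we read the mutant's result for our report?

The main danger with a phosphatase purified from E. coli is that the activity belongs to something else in the tube. Many host enzymes hydrolyse p-nitrophenyl phosphate, and a trace of an efficient one could give a signal in 5 µg of apparently clean protein. Your mock addresses this, because a host enzyme that simply sticks to the resin should turn up there too. The blanks likewise account for spontaneous hydrolysis under your assay conditions.

The mock alone would leave room for a contaminant that travels with Wzb, or one that the cells make in response to overexpression. This is where the mutant helps. It comes through the same procedure at the same yield and purity, so it should carry essentially the same passengers. For a contaminant to explain your result, a single substitution in a predicted metal site would have to remove it from all three mutant preparations while it persisted in all three wild-type ones. That is very unlikely.

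A mutant can also be inactive because it is degraded or badly folded, but the matching yield, purity and circular dichroism spectrum argue strongly against both. A small local rearrangement could escape those measurements, so the loss of activity does not prove that this histidine binds metal. That has no bearing on your assignment, however. Whether the substitution removes a metal ligand or distorts the site around it, the activity depends on a residue in Wzb. Nor is it troubling that 1 mM manganese fails to rescue the mutant, since supplying metal need not restore a site that can no longer position it.

I would read the result, with high confidence, as showing that Wzb is responsible for hydrolysing both compounds. You can report that replacing the histidine reduced activity to background without a detectable change in secondary structure, consistent with its predicted role in metal binding. Go ahead and determine and report the wild-type kinetic constants as planned.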